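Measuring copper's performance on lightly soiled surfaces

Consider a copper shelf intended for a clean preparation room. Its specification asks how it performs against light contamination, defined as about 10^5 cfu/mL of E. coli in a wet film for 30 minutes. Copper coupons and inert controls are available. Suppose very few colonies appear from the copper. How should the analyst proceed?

Sparse counts arise when a strong kill acts on a small population. When the load is open to choice, a denser inoculum supplies more survivors, since E. coli's 30-minute log reduction in wet films on copper does not detectably fall across about 10^5 to 10^9 cfu/mL. Pre-culture and timing, which alter killing, stay fixed, and both densities are checked together because laboratories' findings differ. Here, however, the light load is itself the condition of interest. Retain 10^5 cfu/mL and report log10(control count / copper count), giving a lower bound when survivors fall below detection.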